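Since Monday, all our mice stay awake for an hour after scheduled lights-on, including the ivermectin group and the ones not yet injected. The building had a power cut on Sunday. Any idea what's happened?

The power cut has most likely reset or paused your light timer, so the lights are coming on about an hour late. Since uninjected mice do it too, ivermectin isn't the cause.

- Check the controller's clock and daylight saving setting, then confirm the real on and off times with a light logger at cage level.
- If the lights are right, check the recording computer's clock, which could create the same apparent shift.
- If both are right, look for a new morning disturbance, such as ventilation restarting on a different schedule.

If the lights did shift, correct them and allow about a week before further baselines or dosing. Flag everything recorded since Sunday, and note the clock error before resetting it so you can realign those data. A battery-backed timer will prevent a repeat.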